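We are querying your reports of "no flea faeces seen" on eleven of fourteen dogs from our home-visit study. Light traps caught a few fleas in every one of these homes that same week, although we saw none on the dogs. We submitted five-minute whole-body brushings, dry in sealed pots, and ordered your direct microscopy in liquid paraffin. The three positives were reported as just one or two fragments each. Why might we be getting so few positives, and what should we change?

The likeliest explanation is that direct microscopy in paraffin is missing small amounts of flea faeces. Dried blood doesn't dissolve in oil, so tiny fragments resemble grit, whereas on wet paper they spread into visible halos. Your positives, at one or two fragments each, suggest the samples are near the method's limit. Please read "none seen" as inconclusive.

I would change the following:

- Request a wet paper test as well, with the debris halved while dry. Scatter one half on white blotting paper, add three drops of water, dry for ten minutes, then tap off the debris and look for red-brown halos. The other half goes for microscopy. Count either positive, since each can catch traces the other misses. If you can order only one, choose paper.
- Collect with a fine flea comb down to the skin, especially over the rump and tail base, and include the debris on its teeth. Avoid bloody crusts, which also stain paper. Keep using dry pots.
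- Record flea treatment, bathing and other pets. Some dogs may carry almost nothing because their treatment works or a cat is supplying the trapped fleas.

The quickest check is to ask us whether any dry material remains from the eleven negatives and have it tested on wet paper, alongside known flea dirt as a control. Halos would point to the method, provided the dogs had no scratched or bleeding skin. If they stay negative, recomb the dogs and test debris from their bedding. Use the same protocol for all fourteen in your analysis, resampling if necessary.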